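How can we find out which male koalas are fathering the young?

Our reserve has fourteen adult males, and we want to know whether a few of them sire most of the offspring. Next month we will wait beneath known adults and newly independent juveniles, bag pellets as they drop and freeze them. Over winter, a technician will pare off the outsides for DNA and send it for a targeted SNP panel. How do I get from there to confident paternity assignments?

Change the collection first. Paternity depends on loci called in both offspring and candidate, and paring frozen pellets can leave over half uncalled in each.

At the tree, shake each fresh pellet in your extraction kit's starting volume of lysis buffer, without breaking it. Koala cells sit on the surface, but soaking alone helps little. Remove the pellet, promptly freeze the wash at −20°C and extract only that liquid within a month. Expect call rates approaching those of tissue. Check missingness and agreement between duplicate pellets before assigning fathers.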